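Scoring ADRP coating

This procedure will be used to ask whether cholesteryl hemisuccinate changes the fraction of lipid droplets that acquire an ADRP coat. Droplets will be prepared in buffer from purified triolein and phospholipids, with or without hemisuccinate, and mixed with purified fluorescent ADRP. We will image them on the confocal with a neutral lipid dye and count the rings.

Ring counts may overstate droplets in mouse macrophages fed hemisuccinate-enriched LDL, where storage is likely mainly endolysosomal. Labs differ on this, so cell work calls for checking with an ADRP, LAMP-2 and Bodipy co-stain. These purified mixtures contain no endolysosomes, so the ordinary count applies.

1. Image through droplet centers, where rings are clearest.
2. Keep settings constant, so that preparations are comparable.
3. Divide ringed droplets by all dye-positive droplets, because totals vary between fields.

Report that ratio as the coated fraction, without LAMP-2 staining.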